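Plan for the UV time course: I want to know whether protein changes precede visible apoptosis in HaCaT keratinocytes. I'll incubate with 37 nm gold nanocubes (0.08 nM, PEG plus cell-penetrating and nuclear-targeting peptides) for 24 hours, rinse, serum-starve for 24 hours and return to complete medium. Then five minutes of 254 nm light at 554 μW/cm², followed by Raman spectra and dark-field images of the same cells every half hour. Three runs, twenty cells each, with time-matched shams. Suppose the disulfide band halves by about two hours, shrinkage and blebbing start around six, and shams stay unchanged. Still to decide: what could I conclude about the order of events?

Let's start with what the two readouts see. Dark-field shows the shape of the whole cell, while enhanced Raman reports on molecules within a few nanometres of the gold. The method works best on a stable surface with fixed hot spots, whereas our particles sit in living cells and can move or regroup. Could that halve a band without any protein change? It could alter the overall intensity, but we would then expect other bands to move too, which we can check in the same spectra. The steady shams argue against laser damage or slow cleavage of disulfides by gold, and at two hours the cells have not yet shrunk enough to rearrange the particles wholesale.

Next, could the gold alter the UV injury? Our dose is 554 μW/cm² for 300 seconds, or about 166 mJ/cm², which is ample to kill keratinocytes without a sensitizer. As a rough estimate, even several thousand cubes would cover only a few percent of a spread cell, so shielding is slight. The cubes' main resonance is in the visible, and heating at this irradiance is negligible. Some local photochemistry is possible, but we measure both events in the same loaded cells, so a modest change in effective dose would shift the timing without plausibly reversing a four-hour gap sampled every half hour.

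Light at 254 nm can also break disulfides directly. That would appear in our first spectrum, whereas a continuing decline would suggest subsequent chemistry or a cellular response. Either would still precede the change in shape.

So we can conclude that, in these nanocube-loaded cells, a UV-induced change in the disulfide signal, consistent with altered proteins near the particles, precedes visible apoptotic morphology by about four hours. That ordering does not show that half of all cellular disulfides broke, that the change causes apoptosis, or that it precedes caspase activation or commitment to death.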